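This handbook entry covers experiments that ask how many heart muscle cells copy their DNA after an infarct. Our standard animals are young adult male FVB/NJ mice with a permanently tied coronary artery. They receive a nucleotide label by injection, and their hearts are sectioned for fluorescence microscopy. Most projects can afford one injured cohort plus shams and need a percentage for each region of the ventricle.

Give the label on days 12–15 after ligation.

1. Inject 200 µg EdU intraperitoneally on each of those days and harvest on day 17. Each dose labels only briefly, and cardiomyocytes peak later than interstitial cells. First-week dosing yields roughly a tenth of the peak or less.
2. Cut five sections, 500 µm apart, from the ligature to sample across the injury.
3. Apply a Tnnt2 intronic RNAscope probe before developing EdU. Its nuclear signal helps exclude adjacent interstitial cells.
4. Report 100 × double-positive / all probe-positive nuclei by animal and zone, because rates differ. Expect only about 0.5% at the border and 2% within the infarct.
5. Count about 5,500 border and 1,300 infarct nuclei to bring counting error near 20%.
6. Check that interstitial cells are labeled, which confirms delivery, and that sham cardiomyocytes are nearly blank.

The peak date is approximate and thinly documented. If strain, sex, age, injury or treatment changes, pilot staggered four-day windows over three weeks. EdU alone never proves division.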